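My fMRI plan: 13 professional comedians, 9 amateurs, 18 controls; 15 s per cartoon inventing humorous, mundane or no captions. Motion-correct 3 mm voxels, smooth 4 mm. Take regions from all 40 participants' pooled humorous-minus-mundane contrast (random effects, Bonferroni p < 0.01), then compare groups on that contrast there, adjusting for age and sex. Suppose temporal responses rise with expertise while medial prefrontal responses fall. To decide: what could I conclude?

My first question is whether choosing regions from these same people builds in a group difference. Controls contribute 18 of the 40 participants, so could the regions favour their noise? With everyone weighted equally and similar variances, selection inflates each group's mean by the same expected amount, which cancels when I compare groups. One group would need to be markedly noisier, or to activate a substantially different location, for this to matter. I would inspect group variances and maps, but with controls at 45% and a strict threshold, selection is unlikely to create opposite trends in two regions.

Next I picture a participant's 15 seconds. She takes in the cartoon, searches for associations, rejects some and settles on a caption. A professional might finish early and then polish or drift, while a control is still searching. Because BOLD accumulates over that period, I could be measuring duration as well as intensity, and the mundane condition need not cancel that. Still, simply finishing early should reduce task responses broadly, and drifting would tend to raise medial prefrontal activity. Neither readily produces this pattern, though timing could contribute.

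She might also chuckle and move. Motion correction is imperfect, but the residue would have to track both expertise and condition, with opposite effects in these regions. I consider that unlikely unless the motion traces show a clear imbalance.

I would conclude that, within regions engaged by humour generation across the sample, greater expertise is associated with a larger humorous-minus-mundane response in temporal cortex and a smaller one in medial prefrontal cortex, adjusted for age and sex. That fits greater reliance on semantic association and less on deliberate search, though it does not demonstrate those processes. It also cannot tell me whether practice caused the difference or whether such people are more likely to become comedians.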